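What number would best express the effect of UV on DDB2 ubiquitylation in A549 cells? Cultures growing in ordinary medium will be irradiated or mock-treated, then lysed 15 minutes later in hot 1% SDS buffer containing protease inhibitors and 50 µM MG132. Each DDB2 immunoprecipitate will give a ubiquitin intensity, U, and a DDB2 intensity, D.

U scales with both recovery and ubiquitin per molecule, whereas D scales with recovery alone. U/D therefore tracks modification.

Giving living human cells MG132 before UV suppresses this modification, although results vary among labs, so pretreatment warrants testing against vehicle with and without irradiation. These cultures first meet MG132 at lysis, when the conjugates have already formed and hot SDS stops the enzymes. It cannot have altered their response.

Keep the buffer as written, and report fold induction as U/D for irradiated cells divided by U/D for mock-treated cells.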